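It would be easy to decide that an antibody targets a gap in HIV's sugar coat because filling the gap defeats it. But I read that the filling mutation at position 289 also defeats antibodies to a nearby surface, which then get misassigned.

A BRAF mutation meant to separate paired kinase molecules has a similar catch. It loosens the binding of certain inhibitors too, so a vanished drug response needn't mean that pairing was required. Both tools change more than advertised, and I have one of my own to assess.

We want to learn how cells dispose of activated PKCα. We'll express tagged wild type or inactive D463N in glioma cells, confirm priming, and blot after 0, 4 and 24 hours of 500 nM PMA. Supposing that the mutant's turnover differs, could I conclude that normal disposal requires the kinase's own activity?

Catalysis is my intended target, as the gap and the pairing were theirs. My bystander is whatever conformation the disposal machinery recognises. Disturb that, and I could invent a self-phosphorylation step that isn't needed.

Indeed D463H, no more active than D463N, can turn over much like wild type. It loses about 100-fold in ATP affinity, while D463N loses over 1,000-fold, though that explanation is unproven. With results differing among labs, I must see for myself.

So D463N alone couldn't support the claim. I'll run both mutants through the time course at matched starting levels, and titrate ATP against each purified protein. Normal turnover of either would show that its own catalysis is dispensable here.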